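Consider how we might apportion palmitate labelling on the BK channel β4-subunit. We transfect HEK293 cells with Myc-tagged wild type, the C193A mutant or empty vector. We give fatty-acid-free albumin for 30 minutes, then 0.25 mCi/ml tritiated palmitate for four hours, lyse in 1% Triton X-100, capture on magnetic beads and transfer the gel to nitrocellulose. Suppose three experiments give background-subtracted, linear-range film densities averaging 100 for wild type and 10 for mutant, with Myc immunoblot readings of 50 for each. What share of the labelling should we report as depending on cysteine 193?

Let's follow a β4 molecule through the experiment. It is made in the ER, sits in a cell briefly depleted of fatty acid, and then has four hours to acquire tritiated palmitate. If losing cysteine 193 made it unstable, we could see less label simply because there was less protein. To explain our result, though, the mutant would need to be about tenfold scarcer. The Myc readings are 50 for both, so, provided they come from the same captured material and are unsaturated, that explanation fails.

Our molecule then passes through Triton, bead washes, sample buffer and transfer. Its palmitate is held by a thioester, which strong reduction, heat or alkaline conditions can cleave. Both samples get the same handling, however, and equal fractional losses cancel in the ratio. Preferential loss of thioester label over a more stable residual signal would make us slightly underestimate the dependence, and the strong wild-type band gives us little reason to suspect much loss.

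We can therefore divide label by protein, getting 100/50 = 2.0 for wild type and 10/50 = 0.2 for the mutant. The dependent share is 1 − 0.2/2.0, so we should report that about 90% of β4 palmitate labelling depends on cysteine 193 under these conditions. That fits C193 being the main acylation site. It does not tell us what fraction of β4 molecules carry palmitate, or where the remaining 10% of the label sits.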